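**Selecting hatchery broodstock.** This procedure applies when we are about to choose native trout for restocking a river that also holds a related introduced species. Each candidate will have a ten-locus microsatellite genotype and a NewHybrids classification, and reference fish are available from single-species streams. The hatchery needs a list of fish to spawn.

1. Hold flagged fish as putative hybrids, because small panels can misclassify pure individuals.
2. Simulate pure, F1, F2 and backcross trout from the references and classify them identically, to measure false calls and misses.
3. Rerun candidates in different groupings, since spurious calls can shift between runs.
4. Use the classifications if both errors are uncommon and candidate calls consistently far outnumber the expected false ones.
5. Otherwise, type candidates and both reference stocks at thousands of SNPs, which resolves recent hybrids, and spawn the fish classed as native.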